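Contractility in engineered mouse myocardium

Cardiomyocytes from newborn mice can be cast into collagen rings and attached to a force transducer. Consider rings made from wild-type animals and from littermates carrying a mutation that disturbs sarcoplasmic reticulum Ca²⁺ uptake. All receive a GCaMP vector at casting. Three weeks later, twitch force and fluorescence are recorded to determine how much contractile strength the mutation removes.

Such recordings come from muscle that has matured with an extra Ca²⁺-binding protein. This buffering may protect mutant cells while weakening normal ones, narrowing the difference despite equal expression. The indicator must therefore be tested as a treatment.

Prepare untransduced, empty-vector and indicator rings of both genotypes. Calculate the deficit, 1 − mean mutant force / mean wild-type force, for each condition, and report the untransduced value. A smaller deficit with indicator than with empty vector signals masking. Evidence comes from one human genetic background, so mouse preparations need their own check.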